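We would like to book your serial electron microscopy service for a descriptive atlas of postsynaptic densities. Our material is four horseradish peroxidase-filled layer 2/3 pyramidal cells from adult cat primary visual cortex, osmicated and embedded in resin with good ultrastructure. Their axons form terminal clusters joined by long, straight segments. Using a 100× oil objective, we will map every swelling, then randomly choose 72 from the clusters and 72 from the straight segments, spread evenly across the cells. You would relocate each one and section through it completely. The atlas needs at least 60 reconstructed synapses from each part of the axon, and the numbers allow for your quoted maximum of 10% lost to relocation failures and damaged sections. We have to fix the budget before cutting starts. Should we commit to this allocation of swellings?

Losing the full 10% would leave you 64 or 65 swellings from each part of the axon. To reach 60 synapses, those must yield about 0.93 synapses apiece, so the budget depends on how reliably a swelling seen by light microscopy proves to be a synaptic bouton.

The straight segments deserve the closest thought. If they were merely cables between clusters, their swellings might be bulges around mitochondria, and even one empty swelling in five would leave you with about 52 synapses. With so little slack, it is not enough that these segments make some synapses along their course. Nearly every swelling would have to make one, and in practice they do not. Experimental results suggest that only around 55% of swellings between clusters are synaptic, while cluster boutons almost always are. This is a measured estimate, thinly sampled, which your light-microscope map could not supply.

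At that yield, 72 straight-segment swellings become about 65 after losses and only about 36 synapses. Raising the number to 120 or so would leave roughly even odds of reaching your minimum. The true fraction may also be as low as 40%, and it probably depends on how many very small swellings you include.

I would book 72 cluster swellings and 168 straight-segment swellings, which means 18 and 42 from each cell. Confirm from your map that each axon offers that many, and have us report the synaptic fraction after the first two dozen straight-segment series. Please do not commit to the equal split, which would probably leave that half of the atlas far short.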